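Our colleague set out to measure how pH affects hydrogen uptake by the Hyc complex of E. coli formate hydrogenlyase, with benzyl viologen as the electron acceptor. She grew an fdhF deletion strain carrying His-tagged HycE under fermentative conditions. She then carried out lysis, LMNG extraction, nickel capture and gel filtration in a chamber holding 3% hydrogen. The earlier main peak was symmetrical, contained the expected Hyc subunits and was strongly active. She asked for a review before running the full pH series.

The preparation suits the experiment, and she should go ahead. A hydrogen-containing chamber becomes a problem when the aim is to study how FdhF attaches, because that subunit is nearly all lost there while hydrogenase activity remains high. For such a project, purification in air is worth the damage it causes.

Her strain makes no FdhF, so there is none to lose. Her assay also has no need of it, since hydrogen is oxidised at the [NiFe] site in HycE and the electrons pass to the dye. Moving into air would gain nothing, and it would cut the activity she wants to measure by something like twentyfold.

She should keep the protein anaerobic and use the earlier peak, which retains the membrane subunits HycC and HycD. For each pH, she should saturate oxygen-free buffer with hydrogen, add the same amounts of dye and enzyme, and record the initial rate of dye reduction. Replicates and a blank without enzyme complete the series. The rates can be reported in the ordinary way, per milligram of complex.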